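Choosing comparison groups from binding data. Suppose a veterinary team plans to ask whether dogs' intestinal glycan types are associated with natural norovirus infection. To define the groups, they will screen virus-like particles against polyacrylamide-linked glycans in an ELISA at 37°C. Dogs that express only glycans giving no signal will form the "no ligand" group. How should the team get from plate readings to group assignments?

Screen the glycans on two carriers, retest negatives at 4°C and compare the pattern with natural glycans before assigning any dog. Canine norovirus C33 particles can bind Lewis b on human serum albumin while reading negative on polyacrylamide. One such miss would put dogs that carry a ligand into the "no ligand" group and could hide a real association. For other strains and reagent lots, neither carrier should be presumed better or able to stand in for the other.

Begin with both conjugates of each glycan, wherever available. Coat high-binding plates with 1 μg per well in 100 mM carbonate, pH 9.6, overnight at 37°C with humidity. Block with 5% milk in PBS/0.05% Tween 20. Apply particles at 10 μg/ml, primary antibody and peroxidase-linked secondary in turn, all in blocker. Blocking and each incubation take 1 hour at 37°C, with three PBS/Tween washes between steps. Develop with TMB, stop with 1 N phosphoric acid and read at 450 nm. Accept a hit on a single carrier when unrelated glycans on that carrier remain blank.

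Next, repeat the negatives with incubations at 4°C. In a few experiments, C33 particles bind H types 2 and 3 weakly in the cold though not at 37°C. Such hits need their own category, because the warm negative may be correct.

Then coat phenotyped saliva at 1:1,000, or compare glycosyltransferase-transfected cells with empty-vector controls. These mixtures corroborate the pattern without pinpointing a ligand.

Finally, assign dogs expressing a glycan bound on either carrier at 37°C to the ligand group, and analyze those with only cold-binding glycans separately. Label the rest "no binding detected to their tested glycans," and state the conjugates and temperatures in the group definition.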